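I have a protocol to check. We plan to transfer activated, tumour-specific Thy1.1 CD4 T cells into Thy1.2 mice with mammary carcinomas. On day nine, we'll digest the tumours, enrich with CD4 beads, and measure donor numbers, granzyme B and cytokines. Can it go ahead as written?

One step discards everything lacking a standard feature. Rules like that remove atypical members and leave no trace of them. Ultrasound maps built from only the brightest injected bubbles can lose entire faint vessel beds, probably because clutter outranks their signals.

Our beads could likewise discard donors without CD4. In melanoma-bearing lungs these are common, with stronger killing and less cytokine co-production. I can only suspect the same in mammary tumours, but we would then understate numbers and cytotoxicity and overstate polyfunctionality.

I'll drop the beads, identify live donors by Thy1.1 against tumour-bearing controls given no cells, and look at CD4 last. An unstimulated aliquot should show whether the negative fraction matters here. We'll report all donors together and each subset separately.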